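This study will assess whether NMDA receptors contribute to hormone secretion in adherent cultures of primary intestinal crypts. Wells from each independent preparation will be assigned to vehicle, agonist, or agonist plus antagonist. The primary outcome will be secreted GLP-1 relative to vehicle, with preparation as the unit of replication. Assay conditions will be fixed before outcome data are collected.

The customary first choice would be Mg²⁺-free buffer to relieve channel block, but established crypts can detach rapidly in it, invalidating secretion comparisons. We will therefore first process spare wells at 0 and 1.2 mM Mg²⁺ under otherwise identical conditions, scoring the fraction of crypts retained in fixed fields. Omission will be accepted if attachment, viability and secretion are preserved. If only Mg²⁺-free wells lose crypts, we will pilot intermediate concentrations and adopt the lowest tolerated. Any comparison that then requires complete omission will use GLUTag cells, which withstand it.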